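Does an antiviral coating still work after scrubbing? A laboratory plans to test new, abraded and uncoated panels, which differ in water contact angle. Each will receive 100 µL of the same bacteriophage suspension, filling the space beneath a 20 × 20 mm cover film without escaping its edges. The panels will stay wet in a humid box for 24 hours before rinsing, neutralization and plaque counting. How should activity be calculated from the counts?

Each final count depends on the dose applied, the fraction surviving and the fraction recovered. The dose is concentration C times volume V, and it lies over an area A, giving a density of CV / A.

When uncovered drops dry, A varies with wettability. That deserves attention because, for purified influenza virus or feline calicivirus dried on plain glass, sparser deposits become undetectable earlier.

In this assay, however, the film fixes A at 400 mm², and nothing dries. Every panel carries 0.25 µL of the same suspension per square millimeter, regardless of contact angle. Density is therefore equal by construction.

Divide the uncoated count by the coated count, and the dose cancels. Recovery cancels too, provided the usual recovery and neutralization controls agree. What remains is the ratio of surviving fractions, so activity is R = log₁₀(uncoated count / coated count) at 24 hours. The activity lost to wear is R for new panels minus R for abraded panels.

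Use the same inoculum throughout, as planned, and compare the two log reductions with confidence intervals.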